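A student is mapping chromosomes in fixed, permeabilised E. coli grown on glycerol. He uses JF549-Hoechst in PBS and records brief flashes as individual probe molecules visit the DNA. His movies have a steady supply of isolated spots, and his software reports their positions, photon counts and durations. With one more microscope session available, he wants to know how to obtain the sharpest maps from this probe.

**1. The probe already flashes in PBS. Why should he change anything?**

Flashing makes localisation possible, but photon count largely sets its precision, roughly as 1/√N. Rhodamine–Hoechst probes are brighter in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, brought to pH 8.0 after adding MEA. He should use that, without an oxygen scavenger. The improvement is likely to be smaller for JF549 than for JF503.

**2. Will the thiol cut the flashes short?**

It should not. Although thiols send many dyes into dark states, binding events for these probes last about as long as in PBS. Avoiding MEA for that reason sacrifices signal.

**3. How can he confirm the benefit?**

He should record the same cells in both solutions with unchanged settings, washing at least three times between them. Before merging consecutive localisations, he should compare photons per frame and nearest-neighbour precision, then check for similar event durations and a steady localisation rate. Any gain belongs to the whole recipe, since buffer species, pH and salt change too.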